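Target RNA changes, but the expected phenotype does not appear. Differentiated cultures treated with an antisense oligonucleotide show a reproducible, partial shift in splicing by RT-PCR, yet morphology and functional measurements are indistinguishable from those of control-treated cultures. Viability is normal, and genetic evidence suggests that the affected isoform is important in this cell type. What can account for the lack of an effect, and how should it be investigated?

Most often, the splicing shift has not changed the protein enough, or for long enough, to affect function. Genetic evidence usually reflects a large, lifelong change, whereas an oligonucleotide produces a partial, late one. I would consider these explanations in order.

1. The shift is below the functional threshold. Half the normal amount of an isoform is often sufficient, and endpoint PCR can exaggerate skipping by favouring shorter products. Quantify each isoform by junction-specific qPCR or digital PCR, then increase the dose or combine two oligonucleotides. With morpholinos in mature organoids, the shift may still be building over several weeks, so check later samples and try repeat doses before a higher, possibly toxic concentration. Check whether heterozygous carriers have a phenotype, as this indicates the change required.
2. The protein has not followed the RNA. Stable proteins can persist for weeks in non-dividing cells, and the new product may be unstable or retain function. Measure the isoforms by western blot or targeted mass spectrometry, and treat for at least three to five protein half-lives.
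3. The wrong cells, or too few, are responding. A bulk shift of 40% could mean a modest change everywhere or a complete change in a minority. Use junction-specific in situ hybridisation or sorted cells, then improve delivery or score responding cells separately.
4. The assay does not reveal the requirement. The isoform may matter only under stress or in more mature cells, or a paralogue may compensate. Apply a relevant challenge and measure something close to the protein's immediate function.
5. The critical period has passed. If the isoform is needed to establish a structure, start treatment earlier in differentiation.

Begin with a dose response sampled at one, two and four weeks, measuring RNA, protein and function together against a chemistry-matched control. Unchanged protein points to insufficient effect or slow turnover, while a large protein change points to timing or the assay.

The decisive control is an isogenic line with the splice change fixed by editing. If it shows the phenotype, work on the extent and timing of treatment. If it does not, change the assay or model before optimising the oligonucleotide further.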